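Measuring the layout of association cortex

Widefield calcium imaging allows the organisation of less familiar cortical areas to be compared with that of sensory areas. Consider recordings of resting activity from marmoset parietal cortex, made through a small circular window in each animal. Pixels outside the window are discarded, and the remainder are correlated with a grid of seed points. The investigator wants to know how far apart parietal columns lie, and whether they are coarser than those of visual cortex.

First, measure the spacing of a featureless map. Give every pixel inside each animal's mask the same correlation, and apply exactly the wavelet fit used for the data. (Where the software subtracts the mean, use a smooth, nonperiodic decay with matched noise.) This control is needed because the mask's edge alone can apparently produce a realistic wavelength, which identical windows will reproduce across animals. Next, test real against control values, paired by animal. Compare areas only if each differs from its control and contains repeating patches. Otherwise, spacing in the failing area remains undetermined, although columns may exist.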